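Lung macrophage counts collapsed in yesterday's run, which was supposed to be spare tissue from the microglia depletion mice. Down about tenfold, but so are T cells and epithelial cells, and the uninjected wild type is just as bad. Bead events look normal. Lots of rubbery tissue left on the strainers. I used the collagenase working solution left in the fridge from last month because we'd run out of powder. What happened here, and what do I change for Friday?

The digestion almost certainly failed because the collagenase lost activity during its month in the fridge. Your cells stayed in that rubbery tissue, which explains why every population fell together, even in the wild type, while the beads ran normally. Exclude yesterday's counts and percentages, since partial digestion releases cell types unevenly.

Order or borrow enzyme today and make it up on Friday. Use your usual recipe if it has been reliable. Otherwise, a good starting point is 1 to 2 mg/ml collagenase D or IV with 0.1 mg/ml DNase I, in 3 to 5 ml per lung of RPMI or HBSS containing calcium and magnesium. Mince to about 1 mm, shake at 37 °C for 30 to 45 minutes, and pipette up and down halfway through. Keep EDTA out until you stop the digest, because collagenase needs calcium. Liberase TM at about 0.1 mg/ml is a good substitute. Dispase improves epithelial recovery, though it clips some surface markers.

Try the new enzyme on spare lung before committing the experimental samples. The pieces should fall apart with pipetting, leaving little beyond whitish airway strands on a 70 µm strainer. If they stay rubbery, check the buffer and actual incubation temperature, then give the remnants another 15 to 20 minutes in fresh enzyme while the released cells wait on ice. Count before staining, expecting several million live cells or more from a whole lung.

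If you can't get enzyme in time, postpone if the dosing schedule allows. Failing that, lavage will recover alveolar macrophages without digestion, and you can fix a tied-off, unlavaged lobe for staining. Keep the wild type in the run, because whether your treatment also depletes lung macrophages is still an open question. If you deplete through Tmem119 or Cx3cr1, interstitial macrophages are the ones at risk, as they express both. Lavage misses them and abundant alveolar macrophages can mask their loss, so count them separately in the digest as CD11b-positive, CD64-positive cells after gating out the CD11c-high alveolar population.

When the powder arrives, freeze concentrated single-use aliquots at minus 20 °C and discard the old solution. If the brains were digested with that same bottle, check their yields too, as poor recovery could look like microglial depletion.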